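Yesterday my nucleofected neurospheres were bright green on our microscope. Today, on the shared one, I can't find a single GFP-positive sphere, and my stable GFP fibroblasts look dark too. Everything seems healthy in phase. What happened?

It's almost certainly the shared microscope's fluorescence setup. Your stable fibroblasts are a positive control, and two healthy, independent cultures would not lose their GFP overnight. The protein is stable enough that you would still see it even if expression had stopped yesterday.

Most likely, no excitation light is reaching the sample. The lamp or LED often has its own power switch, and the last user may have closed a shutter, turned the intensity to zero or left a neutral density filter in. Some systems have both a manual shutter and one controlled by software. A mercury lamp needs several minutes to warm up, and should cool for about half an hour before being restarted.

The next possibility is the wrong filter cube, or a turret sitting between positions. Choose GFP or FITC and make sure it clicks into place. After that, check that the light path goes to the eyepieces or camera you are using, and that the software hasn't loaded a very short exposure or an odd display range. Around 100 to 500 ms is a reasonable start.

The quickest test is to lay a piece of white paper on the stage, select GFP and open the shutter, without looking into the beam. You should see a bright blue spot. No spot means that the source is off or blocked, and another color means the wrong cube or channel. If it is blue, focus on the fibroblasts in phase at 10x or 20x, switch off the transmitted light, dim the room and look again. Leaving the phase lamp on can easily drown out GFP.

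If they are still dark, take both dishes back to your own microscope to confirm the signal, and tell whoever manages the shared one, as its lamp or light guide may need attention. Keep the spheres in the incubator while you troubleshoot with the fibroblasts. There's no reason to repeat the nucleofection.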